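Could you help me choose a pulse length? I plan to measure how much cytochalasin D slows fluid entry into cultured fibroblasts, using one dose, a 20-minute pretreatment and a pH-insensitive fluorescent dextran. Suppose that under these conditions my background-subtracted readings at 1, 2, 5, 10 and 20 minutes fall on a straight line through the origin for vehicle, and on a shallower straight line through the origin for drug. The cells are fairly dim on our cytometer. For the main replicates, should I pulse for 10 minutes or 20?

The usual approach is to read one long pulse as a measure of entry, and its flaw is that accumulated dextran is really entry minus exit. That matters when cells return fluid to the medium quickly and a drug slows both directions. In fly S2R+ cells, for example, Latrunculin A does both, and a large entry defect can disappear in longer pulses.

Your time course settles the question for your conditions. Uptake is linear from time zero through 20 minutes in both treated and control cells. If exit were removing an appreciable share of the tracer, you would expect a curve that bends. With two straight lines through the origin, the ratio between them is the same at every time, and a long pulse measures entry adequately. Either of your options is valid, so choose on signal strength.

1. Prepare drug and vehicle dishes at the same cell density, with the same solvent concentration.
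2. Pretreat both for 20 minutes, at the dose and temperature used for the time course.
3. Add dextran at the same concentration as before, keeping drug or vehicle present, and incubate for 20 minutes.
4. Give parallel dishes dextran on ice to measure background.
5. Stop uptake with ice-cold buffer, wash all dishes alike, and read them with identical cytometer settings.
6. Calculate relative entry as (drug signal − drug background) / (vehicle signal − vehicle background). Subtract this from 1 to get the fractional inhibition.
7. Repeat on independent days, and report the ratios with the time course as support.

You would need to recheck linearity if you changed the drug, dose or cells, but this experiment needs no extra short pulses or efflux measurements. Use the 20-minute pulse, which lifts your dim cells further above background, and interpret it as entry.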